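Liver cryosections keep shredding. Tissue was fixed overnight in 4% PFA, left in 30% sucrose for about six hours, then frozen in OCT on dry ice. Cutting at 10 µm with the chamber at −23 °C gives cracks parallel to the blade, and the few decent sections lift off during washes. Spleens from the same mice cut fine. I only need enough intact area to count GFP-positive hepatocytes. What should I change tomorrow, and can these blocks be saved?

Warm the chamber to about −16 °C. Cracks parallel to the blade usually mean liver is too cold, so the blocks are probably fine.

- Equilibrate them for 30 minutes, fit a fresh blade and cut slowly at 12 to 14 µm. Briefly warming the face with a gloved thumb helps.
- Use charged slides, dry for one to two hours in the dark and wash gently.
- If sections still crumble or look holey, six hours of sucrose was probably insufficient. Thaw one block in cold PBS, leave it in 30% sucrose until it sinks, then refreeze in dry ice-cooled isopentane. Existing ice holes will remain.

Failing that, stain 40 µm sections free-floating. For counting, sample periportal and central areas evenly, with GFP-negative liver to set the autofluorescence threshold.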